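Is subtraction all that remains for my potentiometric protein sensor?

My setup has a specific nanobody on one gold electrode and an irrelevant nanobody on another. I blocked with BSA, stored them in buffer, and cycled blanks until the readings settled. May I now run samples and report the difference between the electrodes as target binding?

Best answer: You could end up reporting your control's movement as binding. Even BSA-blocked nanobody surfaces can shift potential after touching proteins that rinse away. Blank cycles miss this, and subtraction carries it into your result.

Condition all electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and take fresh baselines. This can suppress the shift without sacrificing binding. It has not been widely validated, so check that controls stay within blank variation in target-free matrix and across your target range, while the sensing electrode still responds.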